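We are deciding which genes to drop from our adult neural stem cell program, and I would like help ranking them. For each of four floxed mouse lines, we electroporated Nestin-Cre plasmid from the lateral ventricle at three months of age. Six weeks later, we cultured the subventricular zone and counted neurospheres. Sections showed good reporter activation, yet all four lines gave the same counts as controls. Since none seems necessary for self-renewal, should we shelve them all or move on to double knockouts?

Counts like these arise when the cells that receive Cre and the cells that found spheres are different populations. Plasmid pulsed from an adult ventricle enters mainly surface cells, most of them FoxJ1-positive, even with a Nestin promoter. Your spheres almost certainly grew from unrecombined cells, so an essential gene would also have looked dispensable. Keep all four candidates and postpone the double knockouts.

First, inspect any remaining cultures for the reporter. Count only spheres above a preset size, since electroporated cells make short-lived clusters of 5-10 cells. Zero positives among N spheres puts the approximate 95% ceiling on the labeled fraction at 3/N, leaving aside animal variation.

Next, combine each floxed allele with GFAP-CreERT2 and a reporter, then induce with tamoxifen, starting with about three mice per group. Bear in mind that deeper astrocytes will lose the gene too. Verify that controls without the floxed gene give labeled spheres, confirm deletion in the mutants, and compare labeled sphere formation across passages. Rank the genes on that comparison.

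If a requirement in culture is enough for your decision, transfect Cre directly into floxed sphere cells.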